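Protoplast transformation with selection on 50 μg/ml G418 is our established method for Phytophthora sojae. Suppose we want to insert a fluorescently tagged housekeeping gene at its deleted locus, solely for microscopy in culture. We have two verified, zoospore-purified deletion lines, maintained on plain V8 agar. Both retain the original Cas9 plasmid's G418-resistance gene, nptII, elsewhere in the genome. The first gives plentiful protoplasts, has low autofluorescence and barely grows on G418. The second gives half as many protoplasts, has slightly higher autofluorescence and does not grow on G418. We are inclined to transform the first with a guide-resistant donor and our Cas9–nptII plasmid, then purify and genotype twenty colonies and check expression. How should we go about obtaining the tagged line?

Selection only helps if cells that miss the new plasmid fail to grow. Both lines still carry nptII, so their sensitivity probably reflects reduced expression after maintenance without drug. The first line's slight growth suggests that some activity remains. That looks negligible on a test plate, but a transformation exposes a very large number of protoplasts to selection, and only a tiny fraction take up DNA productively. Even rare recovery of the old resistance could therefore outnumber real transformants, and your twenty colonies might all be the untagged parent. Genotyping would reveal that only after weeks of purification.

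Against this, the second line gives half as many protoplasts. That is a twofold cost which you can recover by starting with more mycelium, whereas scaling up the first line increases background and transformants together. Its slightly higher autofluorescence is also unlikely to matter, since housekeeping proteins are usually abundant enough to stand out against a small rise in background.

The second line is not guaranteed to behave, because its resident gene could reactivate during regeneration. Silencing in Phytophthora can also act on matching sequences, so it might suppress the incoming nptII and leave you with few colonies. However, the first line appears largely silenced too, so choosing it would not avoid that risk. Complete sensitivity remains the better starting point, although growth tests on mycelium cannot tell you exactly how regenerating protoplasts will respond. Recutting by any remaining Cas9 is of little concern provided the donor lacks intact targets for the old guides as well as the new.

I would use the second line, and I am fairly confident it is the better choice. Include a no-DNA sample taken through the same regeneration and G418 selection. If that stays clear while the transformed sample gives colonies, purify, genotype and check expression as intended. If both grow similarly, or neither does, change the selectable marker before investing in screening.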